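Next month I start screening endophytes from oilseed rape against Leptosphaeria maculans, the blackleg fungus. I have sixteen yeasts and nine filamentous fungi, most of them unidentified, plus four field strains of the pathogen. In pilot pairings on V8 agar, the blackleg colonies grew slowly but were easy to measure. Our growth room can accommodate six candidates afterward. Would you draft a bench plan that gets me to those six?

Plan for two rounds of plates, one to measure growth beside each endophyte and another to find out whether the pathogen survived. The second round can change your shortlist substantially, because strong inhibition can be wholly reversible and modest inhibition can end in death.

Start by pairing all 25 candidates with at least two field strains, on three or more plates apiece. Killing one strain is no guarantee of killing another. For each strain, also prepare the pathogen alone, the pathogen with an isolate known to be non-antagonistic, and, as a reference for your nine filamentous fungi, the pathogen facing itself. Expect both kinds of neighbor to shrink the colony noticeably, and judge candidates against those baselines on your own medium.

While the solitary colonies are still short of the dish wall, work out percent inhibition as 100 × (solitary diameter − paired diameter)/solitary diameter. Look for loss of color from around day ten, as this may signal lysis.

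Then replate from every dish, however unpromising, including the controls. Use one cork borer, sample the same part of each blackleg colony, and stay clear of the endophyte. Allow about two weeks on fresh agar for good control growth. Subtract the plug from each measurement and calculate vitality as 100 × treated regrowth/control regrowth. A score near 100 shows that the fungus was at most held back, while zero suggests it died. See that the replicates match, and inspect whatever grows. If it is the endophyte, mark that result as uncertain, since live pathogen could be suppressed underneath.

Keep separate inhibition and vitality columns for each strain, as there is no validated way to weight them. Your best candidates eliminate or greatly reduce regrowth of at least one strain and inhibit the rest beyond baseline. Remaining slots go to other killers and the top reversible inhibitors. Should everything regrow normally, inhibition across strains decides.

Identify the six and review their safety before they leave the bench, because a fungus that overruns blackleg may itself be a plant pathogen. Include killers and suppressors in the growth room, ideally with natural mixed inoculum, since neither is known to protect better. Endophytes that work by inducing resistance will show their value only in plants.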